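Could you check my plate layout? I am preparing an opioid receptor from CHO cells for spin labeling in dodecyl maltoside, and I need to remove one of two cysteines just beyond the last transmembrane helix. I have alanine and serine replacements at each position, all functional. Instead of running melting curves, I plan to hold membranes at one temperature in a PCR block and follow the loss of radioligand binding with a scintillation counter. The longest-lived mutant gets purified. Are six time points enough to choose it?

Your plate contains membranes, but your spectra will come from micelles, and either cysteine could carry palmitate. Losing that lipid can go unnoticed in a bilayer and still cripple the purified receptor. Conversely, a mutant that decays quickly in membranes may last almost as well as wild type in detergent. Extra time points or a binding readout cannot fix that mismatch.

Keep your six time points, but fill the plate with small purifications of wild type and all four mutants in your final dodecyl maltoside buffer. Match ligand and any cholesteryl hemisuccinate. Try 40 °C, adjusting until wild type decays measurably. Chill each aliquot, subtract nonspecific binding, and divide by that construct's unheated specific binding. Let these curves decide.

Alongside this, digest wild type and mutants without reduction or alkylation, since reductants can cleave thioesters. Look by tandem mass spectrometry for an extra 238.23 Da on cysteine, and preserve that residue. A missing signal does not exclude acylation.

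Evidence for such reversals is limited to one receptor in another detergent, so confirm that your choice survives the actual labeling conditions.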